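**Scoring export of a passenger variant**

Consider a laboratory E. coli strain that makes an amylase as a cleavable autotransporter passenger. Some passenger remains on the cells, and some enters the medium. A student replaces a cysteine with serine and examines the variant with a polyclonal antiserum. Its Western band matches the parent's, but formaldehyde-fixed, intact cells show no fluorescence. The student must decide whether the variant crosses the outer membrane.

These data establish only that the variant is made and that this antibody does not detect it on cells. Blotting unfolds a protein and exposes many epitopes. The folded, fixed passenger may offer very few, and a single substitution can apparently rearrange it enough to conceal them all. An exported, working enzyme can therefore look exactly like a trapped one. Location must be established by other means, always within one host strain.

The central test is protease shaving. Begin with 20 µg/mL proteinase K and intact, unfixed cells at 10^9 per mL and 37°C. Find a digestion time that removes the parent passenger and preserves a protease-sensitive periplasmic marker. Stop digestion and blot alongside untreated cells. The original antiserum is suitable because the samples are denatured.

Next, insert triple FLAG near the C terminus of each passenger, distant from the substitution, and verify that expression is unchanged. Co-stain intact cells with anti-FLAG and antiserum, including untagged and export-defective controls. Cells positive only for FLAG carry surface passenger that the antiserum misses.

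Because this passenger is shed, also filter, precipitate and blot the medium. A correctly cleaved product in the absence of lysis supports export.

One positive test justifies calling the variant exported, although two are preferable. A defect requires expression together with resistance to shaving, no surface tag and no release. The protein must also be digestible in permeabilized cells, which excludes a protease-resistant fold. Contradictory results remain unresolved.

Evidence for this kind of staining failure is narrow, its frequency is unknown, and its mechanism is inferred. To check the mechanism, follow limited proteolysis of parent and variant over time on FLAG blots, looking for different fragments. Also compare shed passengers on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences persisting in released protein argue against masking by lipopolysaccharide.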